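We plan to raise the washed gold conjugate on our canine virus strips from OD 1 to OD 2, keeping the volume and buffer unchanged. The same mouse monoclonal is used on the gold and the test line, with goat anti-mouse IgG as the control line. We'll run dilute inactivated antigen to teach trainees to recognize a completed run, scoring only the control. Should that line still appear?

**Best answer**

You're increasing one of two reagents that bind the same site, which can shut the other out. Drug transport offers a possible parallel, in which a second substrate slows export of the first, perhaps by taking its place on the carrier. On strips like yours, extra detector may cover viral epitopes and fade the test line. That varies between labs, and anyone measuring sensitivity should titrate loading and OD together.

You are scoring only the control, though, and it catches mouse antibody on the gold without needing any viral epitope. Masking could occur and leave your answer unchanged. Expect a visible control line, probably a darker one, and go ahead.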